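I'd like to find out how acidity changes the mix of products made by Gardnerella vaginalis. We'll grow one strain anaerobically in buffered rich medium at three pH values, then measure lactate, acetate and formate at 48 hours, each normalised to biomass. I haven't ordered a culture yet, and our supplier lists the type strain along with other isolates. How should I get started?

Most people would worry that acidic cultures will contain fewer cells, but your biomass correction covers that.

I'd think harder about letting a single lineage speak for a species. Whatever a stock has picked up or lost comes into the experiment with it, and gets read as the biology you were after. Fly researchers meet this when a control stock dies young, probably from a hidden virus, making an unremarkable mutant seem long-lived.

For you, a dead pathway would read zero at every pH, and you'd conclude that it has no part in the species' response. That is the risk with the type strain, ATCC 14018. It gives no detectable formate, probably because a premature stop codon cuts short its pyruvate formate-lyase. Other Gardnerella, including G. vaginalis UPII 315-A, do secrete formate.

Choose on working pathways ahead of type status, with UPII 315-A as your first candidate. Look through its own genes for all three acids for stops and frameshifts, as species-level gene tables can hide these. Then confirm secretion in triplicate at your medium's usual pH, subtracting uninoculated blanks, before running the series.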